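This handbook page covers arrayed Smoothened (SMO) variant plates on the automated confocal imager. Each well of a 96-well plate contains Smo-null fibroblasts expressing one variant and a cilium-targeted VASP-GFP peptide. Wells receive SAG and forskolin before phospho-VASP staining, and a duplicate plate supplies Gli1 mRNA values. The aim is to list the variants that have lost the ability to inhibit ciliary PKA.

1. Score imaging and Gli1 independently, because transcriptionally inactive variants such as W622A/R632A/R633A can still suppress the reporter.
2. Put null, wild-type and A635S wells on every plate. A635S, designed to make the pseudosubstrate a substrate, weakens suppression, though not necessarily to null levels.
3. Compare background-corrected phospho-VASP/GFP at matched ciliary SMO levels, since overexpression could mask defects.
4. List variants by that ratio, with Gli1 alongside, so that disagreements remain visible.
5. Verify the controls on a trial plate, because evidence is sparse and laboratories disagree.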